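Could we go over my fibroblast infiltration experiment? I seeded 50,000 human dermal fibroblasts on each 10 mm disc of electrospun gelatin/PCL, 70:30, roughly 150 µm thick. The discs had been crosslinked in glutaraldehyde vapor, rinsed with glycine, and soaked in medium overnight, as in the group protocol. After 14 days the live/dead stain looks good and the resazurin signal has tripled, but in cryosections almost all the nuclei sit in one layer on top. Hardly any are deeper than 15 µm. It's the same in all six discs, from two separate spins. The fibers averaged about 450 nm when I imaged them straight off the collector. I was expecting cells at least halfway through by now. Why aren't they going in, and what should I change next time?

Your pores are almost certainly too small. Mats of 450 nm fibers typically have gaps of a few micrometers at most, while fibroblasts need roughly 10 to 20 µm to move in readily. A healthy surface layer is the normal result on this material, and your viability, resazurin and agreement between spins all fit that. More cells or more time is unlikely to help much.

Processing may have tightened the mat further. With 70% gelatin, fibers can fuse in glutaraldehyde vapor and swell in medium, and you imaged them before either step. Compare SEM images of an untreated and a crosslinked disc, then view a soaked one by confocal, using the glutaraldehyde autofluorescence. If the surface has sealed over, switch to 50 mM EDC and 20 mM NHS in 95% ethanol overnight. If it looks much as spun, fiber packing alone is enough to explain the result.

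Next time, I'd co-spin sacrificial PEO fibers from a second needle onto a rotating mandrel, aiming for 40 to 60% PEO by dry mass. Crosslink, then wash the PEO out in several changes of water. This opens the structure while keeping your fine fibers, although much higher fractions tend to collapse or delaminate. Keep the discs wet afterward, since air drying closes the pores. If you have only one needle, raise the polymer concentration and flow rate to get fibers of 3 to 5 µm, accepting a less matrix-like texture.

Run your current mat alongside two PEO fractions. Seed the same 50,000 cells in about 20 µL, let them attach for one to two hours in a humid incubator, and then add medium. Section on days 1, 7 and 14 to separate cells that fell in from cells that migrated, and measure depth at the disc center.

If you simply need cells throughout the thickness, seed sheets of 20 to 30 µm and stack them after a day or two.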